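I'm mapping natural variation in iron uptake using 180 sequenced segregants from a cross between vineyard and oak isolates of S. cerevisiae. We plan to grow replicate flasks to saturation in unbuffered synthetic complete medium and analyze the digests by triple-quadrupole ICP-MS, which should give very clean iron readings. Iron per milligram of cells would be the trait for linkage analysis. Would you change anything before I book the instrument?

Add molybdenum and copper as mapped traits, and collect potassium and manganese to help interpret them. However clean the measurement, a weak uptake allele may leave total iron unchanged in well-nourished cells. Copper, cobalt, manganese and zinc can stay flat too, while Mo increases. Keep your iron trait, because defective uptake does lower Fe or Cu in some settings.

The evidence for a rise in Mo alone is narrow and may not extend to wild isolates. Delete FET3 and CTR1 in both parents, include iron-limited parental cultures, and make sure Mo is measurable and responds with your harvest time and washes.

Then adjust for biomass and batch, map each element separately, and pursue alleles that raise Mo or lower Fe or Cu. Under a Mo peak, look first for genes in iron acquisition or the copper delivery it requires, ahead of sulfate transporters. Mitochondrial impairment is the next likeliest explanation, especially if the allele also depresses K and Mn. A peak only suggests an iron defect, so compare allele-swapped strains for chelator tolerance, iron-regulon activity, metal rescue and respiration on glycerol.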